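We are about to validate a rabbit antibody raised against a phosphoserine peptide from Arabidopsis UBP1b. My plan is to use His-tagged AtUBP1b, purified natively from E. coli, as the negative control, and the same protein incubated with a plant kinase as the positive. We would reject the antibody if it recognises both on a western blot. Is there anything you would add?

Check the negative control first, or you could reject a good antibody. AtUBP1b comes out of E. coli phosphorylated on serine, threonine and tyrosine, and your site might be among those occupied.

Incubate 10 nmol with 2000 units of lambda phosphatase in 50 µL of buffer containing 2 mM MnCl2, for 1 hour at 30 °C. Blot about 5 µg of treated and untreated protein with your antibody and a general phosphoserine antibody. Include a known phosphoprotein, with and without treatment, to verify the enzyme and general antibody.

Expect two AtUBP1b bands. Going by blots that haven't been quantified, the lower loses its general phosphoserine signal and the upper only fades.

If your antibody ignores untreated protein, proceed. If treatment abolishes binding, it was detecting real phosphate, so use treated protein with the phosphatase removed. If binding persists, check the site by mass spectrometry.

Compare the kinase reaction with a no-kinase aliquot of that same preparation, and reject the antibody for binding the control only if the site there proves unphosphorylated.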